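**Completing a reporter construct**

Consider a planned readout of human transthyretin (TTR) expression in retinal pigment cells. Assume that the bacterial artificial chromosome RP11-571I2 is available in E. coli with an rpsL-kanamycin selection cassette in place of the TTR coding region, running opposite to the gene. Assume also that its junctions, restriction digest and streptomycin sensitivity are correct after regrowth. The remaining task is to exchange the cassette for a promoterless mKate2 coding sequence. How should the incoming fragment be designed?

Design it to run with TTR, as usual. Reversal matters when making the temporary intermediate: at this locus in RP11-571I2, an rpsL-kanamycin design opposing the gene gives stable clones where one following it fails. That stage is already complete. The incoming mKate2 has no promoter and must be transcribed from TTR's, so a backward copy would not report expression.

Place its start codon where TTR's was, using homology arms from the flanking DNA. Restore recombination functions, exchange under streptomycin and chloramphenicol selection, then retransform, digest, and sequence the insert and junctions.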